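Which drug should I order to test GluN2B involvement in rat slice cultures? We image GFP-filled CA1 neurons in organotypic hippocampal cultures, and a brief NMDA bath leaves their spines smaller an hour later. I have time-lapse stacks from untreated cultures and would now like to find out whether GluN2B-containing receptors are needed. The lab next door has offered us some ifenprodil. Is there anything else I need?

NMDA can shrink spines without ion flow, through agonist binding and signaling by the GluN2B cytoplasmic tail. Ro 25-6981, which acts allosterically at the amino-terminal domain, can therefore halve the current and leave shrinkage intact. Ifenprodil shares that site, so it too could make GluN2B look unnecessary.

Order conantokin-G, which competes at the GluN2B glutamate site. Give cultures 2 µM peptide or vehicle for 40 minutes before recording and throughout imaging. Collect a 30-minute baseline, apply your usual NMDA pulse, and image for another hour. Divide each spine's background-subtracted, brightness-corrected integrated fluorescence by its baseline mean, then compare groups at 50–60 minutes, with rats as replicates. If GluN2B is required, most of the loss should disappear.

These conditions come from acute slices of young mice, so verify them in your cultures. D-APV should prevent shrinkage and MK-801 should spare it. If MK-801 prevents it, your cultures probably need ion flow, and ifenprodil may be informative after all. The peptide's selectivity is incompletely characterized, so deleting GluN2B would give firmer confirmation.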